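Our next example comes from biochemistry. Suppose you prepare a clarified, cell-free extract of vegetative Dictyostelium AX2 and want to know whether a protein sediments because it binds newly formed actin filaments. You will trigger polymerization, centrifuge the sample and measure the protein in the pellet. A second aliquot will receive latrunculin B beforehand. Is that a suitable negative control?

Latrunculin B binds actin monomers and keeps them from polymerizing, and that is all this control asks of it. The drug does mislead you when you want living, vegetative AX2 amoebae free of tunneling nanotubes, because at 10 µM it makes those connections over ten times as common. But look at what we're spinning. An extract has no intact cells to connect, and our readout is protein in a pellet. So go ahead with latrunculin B, match the solvent in the other aliquot, and compare actin and your protein between the pellets.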